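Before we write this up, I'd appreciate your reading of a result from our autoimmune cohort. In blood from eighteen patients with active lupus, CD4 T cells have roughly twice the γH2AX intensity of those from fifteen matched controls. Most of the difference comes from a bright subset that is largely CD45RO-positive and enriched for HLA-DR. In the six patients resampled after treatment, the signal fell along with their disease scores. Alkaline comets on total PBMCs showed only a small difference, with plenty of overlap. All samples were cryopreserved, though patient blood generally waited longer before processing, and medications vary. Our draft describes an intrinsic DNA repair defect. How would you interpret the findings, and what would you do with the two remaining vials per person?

I'd read this as increased γH2AX associated with active lupus, most likely reflecting more activated, cycling memory CD4 cells. The CD45RO and HLA-DR phenotype and the fall with treatment both fit. An intrinsic repair defect remains possible, but you haven't measured repair, so I'd remove that claim. γH2AX reports signalling at breaks and stressed replication forks, so even healthy T cells can stain strongly when they proliferate. That may not hold in every setting, so check it in the Ki-67-positive cells of your controls.

Processing delay is the next concern, because it tracks with disease and can cause stress and early apoptosis, which gives very bright γH2AX. Inflammatory oxidative damage and drugs, especially cyclophosphamide or azathioprine, could also contribute. The comets settle little, since total PBMCs would dilute a signal from one subset.

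Before thawing anything, compare patients and controls within matched CD45RO and HLA-DR gates, and plot γH2AX against delay and medication. Check whether the post-treatment samples were processed faster. Also hold fresh healthy blood for your actual range of delays before freezing, to see whether handling alone reproduces the bright subset.

Then pilot both assays on spare cells and run them blinded, with patients and controls in each batch:

- Use the first vial to identify the bright cells. After a standard two-hour rest, stain for viability, CD3, CD4, CD45RO, HLA-DR, Ki-67, cleaved caspase-3, γH2AX and DNA content, recording recovery too. If the difference vanishes among matched, noncycling, nonapoptotic cells, activation or death explains it.
- Use the second to measure repair. Give unstimulated cells 2 Gy and measure γH2AX at 30 minutes and 2, 6 and 24 hours, alongside unirradiated controls. Compare the fraction of induced signal remaining within noncycling, caspase-negative naive and memory cells, confirming with 53BP1 foci if numbers allow. Without an irradiator, use a short etoposide pulse and washout.

Slower resolution in resting naive cells would support a repair defect, although calling it intrinsic would need persistence in remission or after culture away from the inflammatory environment. Normal kinetics would favour increased damage or signalling. For now, I'd write, "Active lupus is associated with elevated CD4 T cell γH2AX, concentrated in an activated memory subset and declining after treatment."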